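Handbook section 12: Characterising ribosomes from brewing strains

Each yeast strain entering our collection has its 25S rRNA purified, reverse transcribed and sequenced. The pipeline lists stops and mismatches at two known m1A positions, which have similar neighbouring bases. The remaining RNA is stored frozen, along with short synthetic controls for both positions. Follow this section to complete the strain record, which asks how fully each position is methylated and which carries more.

1. Record each background-corrected signal only as a minimum, because reverse transcriptase can copy m1A without leaving a trace.
2. Leave the sites unranked. Equally methylated positions can give very different signals despite similar neighbours. The evidence is narrow, so check yours in step 4.
3. Do not convert signals using the synthetic controls, whose response may differ from native rRNA.
4. Isolate a fragment around each site from the stored RNA and run nucleoside LC-MS with an isotope-labelled standard. Enter (m1A/A) × adenosines per fragment, which is independent of reverse transcription.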